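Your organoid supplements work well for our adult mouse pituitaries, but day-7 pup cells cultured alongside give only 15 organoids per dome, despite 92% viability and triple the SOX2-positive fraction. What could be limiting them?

My best bet is that the adult medium is holding them back, since viability and SOX2 numbers are both good. Neonatal stem cells express more Fgf10, Igf1 and noggin themselves, so adult supplements may be excessive, though that explanation is unproven. I would check these in order:

1. Simplify the medium. Keep your supplemented base with RSPO1, EGF, SB202190 and cholera toxin at the usual doses, as all four are needed. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

2. The cells may miss their niche signals. The growing neonatal gland has high WNT activity, and dissociation removes local support. Try fresh R-spondin with WNT3A, or about 3 µM CHIR99021.

3. The adult digestion may be too harsh. Pup tissue dissociates faster, and dye exclusion misses cells that die overnight. Shorten digestion by a third to a half, triturate gently, and include 10 µM Y-27632 for the first three days.

4. Seeding density may be wrong for this age. Compare 5,000, 10,000 and 20,000 cells per 30 µl dome.

Split one pooled litter and an adult control between complete and reduced medium, with three domes each. Check survival at 24 to 48 hours and count at days 7 to 10. Reduced medium should raise pup yield sharply and leave adult yield about the same. Early death points to handling, while living cells that stay single in both media suggest a missing signal.

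If nothing helps, try half conditioned medium from adult cultures grown in reduced medium, and passage the organoids you have. IL-6 at about 20 ng/ml prolongs passaging but adds little to initial formation. SOX2 does not guarantee organoid-forming ability, and 15 per dome can be enough to expand.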